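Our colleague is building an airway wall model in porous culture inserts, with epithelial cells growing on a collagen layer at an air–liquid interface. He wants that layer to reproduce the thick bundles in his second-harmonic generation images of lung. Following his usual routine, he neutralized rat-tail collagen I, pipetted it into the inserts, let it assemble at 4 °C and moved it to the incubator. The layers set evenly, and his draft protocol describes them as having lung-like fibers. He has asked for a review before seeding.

The description is not yet supported, and I would change the casting step. Cold assembly coarsens collagen, but it is unlikely to produce bundles as long and thick as those formed at 37 °C with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy (FVO). Casting in an insert does not remove that shortfall. I recommend the following revision.

1. Extract widths and lengths from the lung images by ridge detection, so that "lung-like" has a numerical meaning.
2. Obtain 8 kDa PEG specifically. At the same FVO, 35–300 kDa yields intermediate fibers and 1000 kDa yields short microfibers, possibly because the solution is more viscous. Omitting PEG gives the finest network.
3. Work out the final mg/mL from FVO × M / (2.52 × R³). An FVO of 1, a molar mass of 8000 g/mol and a hydrodynamic radius of 2.5 nm give about 200. Cast a few inserts above and below this value, as small errors in radius matter.
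4. Combine double-strength PEG in PBS with an equal volume of 2.25 mg/mL collagen neutralized to pH 7.5.
5. Fill the inserts and hold them at 37 °C for one hour. Rinse both compartments twice with PBS to clear soluble PEG before adding medium and cells.
6. Image spare layers with the optics and analysis used for the tissue. Field size caps the measurable length and resolution limits the measurable width, so both should be the same. If the fibers overshoot, increase PEG size and recalculate for the same FVO.

He should also cast fine-fibered controls with osmotically matched 400 Da PEG and measure both types by atomic force microscopy. A severalfold stiffening is likely with bundling and could itself affect the epithelium.

The recipe rests on a single laboratory's work, so step 6 is his test of whether it transfers to inserts. Even then, he should claim matching fiber dimensions only, unless he also checks density and alignment.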